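Soil ecologists collect carbon dioxide to learn how fast organic matter is decomposing. After sugar is added, less gas may come from that matter even as more ammonium is released, possibly because microbes burn the sugar while still dismantling the soil for nitrogen. Gas alone can suggest a slowdown that never occurred.

Microbiologists use the gene hutA to detect iron shortage in Vibrio. In mutants without efflux pumps, it rises because an envelope stress response also switches it on, while other iron-regulated genes stay level. In both cases, the intervention seems to reach the indicator by a route of its own.

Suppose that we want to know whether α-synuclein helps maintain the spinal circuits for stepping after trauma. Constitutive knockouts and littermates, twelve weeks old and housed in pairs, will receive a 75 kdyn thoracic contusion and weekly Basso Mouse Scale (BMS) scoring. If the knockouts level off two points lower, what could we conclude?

Here too, a hidden property is inferred from an output with several requirements, and altering any of them moves the output. Circuit survival corresponds to decomposition or iron supply, and walking to the gas or the gene. The extra requirement is descending dopamine, which probably matters more after injury and exposes a weakness in the knockouts. We could therefore blame lost circuits for a shortage of drive.

These mice can trail by two points despite better axon sparing and normal activity, so the scores establish only poorer walking. A bacterial geneticist can delete the interfering pathway, but here we must supply an input. On days 7 and 14, score both genotypes, inject the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally, and rescore blind after 15 minutes. Transient improvement confined to knockouts, without increased activity, would suggest that their circuits survive but are underdriven.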